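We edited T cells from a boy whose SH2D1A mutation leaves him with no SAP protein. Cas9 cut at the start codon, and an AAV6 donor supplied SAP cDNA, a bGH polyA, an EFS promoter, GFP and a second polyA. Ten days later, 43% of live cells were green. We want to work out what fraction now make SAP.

Reporting 43% could count cells that make essentially no SAP. GFP needs only its own promoter, whereas SAP needs the native one, which EFS may suppress despite the polyA. Thus SAP-positive fraction = GFP-positive fraction × r, where r can approach zero. Evidence for this failure is limited, so measure r: stain SAP, subtract unedited background, and divide by 0.43. If r is low despite correct integration, rebuild as stopless cDNA-P2A-GFP without an internal promoter. Both proteins then come from one transcript, so r should approach one.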